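Whenever two traits feed one measure, a difference in either can pass for a difference in the other.

In chromatin mapping, a pile-up of DNA captured with RNA polymerase suggests that the enzyme pauses there. Yet some sites give a similar pile-up without capture, probably because their DNA is more easily released and recovered.

In reward learning, picking the lower-valued option suggests curiosity. Once rewards have been switched, however, that option is usually the former favourite, and someone who is merely set in their ways earns a high exploration score.

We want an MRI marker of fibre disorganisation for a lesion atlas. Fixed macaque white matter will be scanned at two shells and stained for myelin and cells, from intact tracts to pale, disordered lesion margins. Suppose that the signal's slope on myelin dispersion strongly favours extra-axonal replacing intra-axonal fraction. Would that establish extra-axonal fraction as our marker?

The sampled gradient involves two changes, so its slope will blend their effects. Myelin depletion enters it as DNA recovery enters the peak, or habit the exploration score. Our atlas of disorganisation could end up charting density.

The marker would not be established. When density falls sharply with dispersion, expect this winner from a separate regression, because a small spherical mean shift is nearly all that distinguishes it from orientation dispersion. Refit with an intercept and every centred stain metric together. Choose the marker from the adjusted myelin dispersion slopes, and inspect its chi-squared distance from the measured pattern before adopting it.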